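Dear student,

When a "transfer-deficient" version of ATG2A fails to rescue cells, a quick reader decides that lipid transfer is essential. But this protein also tethers membranes, and such mutants may tether badly, so either defect could explain the failure.

The regulator YAP sets a similar trap. A mutation that detaches it from one partner, TEAD, also weakens its hold on another, SRF, making TEAD seem necessary where it isn't. Neither tool is as selective as its reputation.

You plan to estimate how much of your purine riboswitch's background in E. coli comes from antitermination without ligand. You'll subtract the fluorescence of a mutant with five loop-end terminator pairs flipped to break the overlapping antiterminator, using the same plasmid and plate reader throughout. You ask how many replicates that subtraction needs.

Your arithmetic also assumes a selective tool, with termination left untested just as tethering and SRF binding are. Here, though, extra damage would brighten the mutant, shrinking your estimate or making it negative. Replication would only make that error precise.

Four flips beside the loop can suffice to weaken a terminator, even with pairing, GC content and U-tract conserved. We don't know why, or how widely that limit holds. So first work inward from both ends of the overlap in separate series, one flip at a time. Measure each terminator without the aptamer and upstream antiterminator strand, and pick the smallest locked-off mutant that matches wild type there. Then use its variation, and the wild-type switch's, to set your replicate number.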